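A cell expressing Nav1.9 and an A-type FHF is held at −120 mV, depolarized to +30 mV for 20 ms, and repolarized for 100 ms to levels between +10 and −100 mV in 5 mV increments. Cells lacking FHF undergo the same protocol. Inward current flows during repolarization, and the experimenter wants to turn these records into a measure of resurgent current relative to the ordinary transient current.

After leak subtraction, the inward current magnitude is a sum of three terms:

I(t) = T(t) + R(t) + S(t).

The tail, T, appears almost instantly and fades as open channels close. The resurgent term, R, is attributed to relief of open-channel block. It peaks near 2 ms and decays with a time constant of about 8 ms at −70 mV. The slow term, S, grows over tens of milliseconds, persists, and requires no FHF.

By 100 ms, essentially only S remains. The maximum of I is therefore at least S(100), even when R is zero. Subtracting the endpoint from a reading at an early time t, after the tail, gives R(t) − [S(100) − S(t)], which is too small by all the intervening growth. R must instead be read while T and S are both small. The procedure follows from this.

1. Overlay normalized records with and without FHF to find the hump that controls lack.
2. Fix an interval from the point where control tails have largely decayed to just before S develops. A 4 ms start retains about exp(−2/8), or roughly 80%, of the peak at −70 mV, so begin sooner if possible.
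3. Compute 100 × (maximum I in that interval)/(peak transient magnitude near −30 mV). Subtract no late current.
4. Lengthen repolarization to 1 s to confirm that R vanishes and S remains.
5. Report S separately, plotted against voltage. If it comes from channels recovering and reopening, it should scale as window current does, with activation(V) × availability(V) × (V − Erev), where Erev is the reversal potential. Use curves from the matching condition, since A-type FHFs can shift availability by about +10 mV. Agreement supports this mechanism without proving it.

These timings apply to human Nav1.9 in HEK293 cells at room temperature with internal fluoride. Recheck them elsewhere, especially for Nav1.8, whose true resurgent current peaks much later.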